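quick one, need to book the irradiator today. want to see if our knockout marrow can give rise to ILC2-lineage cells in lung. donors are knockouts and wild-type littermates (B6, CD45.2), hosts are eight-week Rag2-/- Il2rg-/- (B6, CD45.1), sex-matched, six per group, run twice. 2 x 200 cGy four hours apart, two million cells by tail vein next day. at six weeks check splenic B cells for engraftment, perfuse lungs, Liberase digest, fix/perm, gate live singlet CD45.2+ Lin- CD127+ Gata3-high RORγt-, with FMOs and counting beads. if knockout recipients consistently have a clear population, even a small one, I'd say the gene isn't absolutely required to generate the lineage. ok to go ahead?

I'll start with what the injected marrow meets. It arrives a day after a total of 400 cGy, in a host with no T, B or NK cells to reject it and essentially no ILCs to compete with. The dose is sublethal, but those empty lymphoid compartments make full ablation unnecessary. Rag deficiency also doesn't bring the general radiosensitivity of scid mice. Six weeks should allow detectable lung seeding, even if numbers are still rising.

Could ILC2s or committed precursors ride along in the marrow and simply expand? They could, but they would themselves have developed in a knockout animal, so they would still show that the lineage can arise without the gene. Host tissue might supply the missing product, if it acts between cells, but that is compatible with your question of whether knockout marrow can produce these cells.

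Donor marrow will also make T cells, and Th2 cells can be CD127-positive and Gata3-high. A standard ILC lineage cocktail with CD3 and TCR markers excludes them, while CD45.2 excludes host cells and the Gata3-high, RORγt-negative gate separates other ILCs. Blood left after perfusion is unlikely to supply a consistent, clear population, because circulating ILC2s are scarce.

At harvest, the cells sit in warm enzyme amid damaged tissue, where some may die, become activated or lose surface staining. That would mostly cost you events, and it is unlikely to create Gata3-high cells before fixation. Your gate also avoids relying on ST2 or CD25, and the wild-type recipients will show whether the population survives processing. These losses would matter more if you were claiming absence or normal numbers.

I'd book the irradiator and go ahead as planned. I'm fairly confident that a reproducible knockout-derived population, even a small one, would support your narrow conclusion with little risk of misleading you.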